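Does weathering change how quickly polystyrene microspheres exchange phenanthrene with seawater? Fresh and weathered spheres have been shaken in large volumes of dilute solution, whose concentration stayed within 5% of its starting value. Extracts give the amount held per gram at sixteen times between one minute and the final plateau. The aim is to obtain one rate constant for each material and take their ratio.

Fit both curves with a model that includes the initial diffusion transient, and only then take the ratio. The model follows from how a sphere fills.

Flux scales with the concentration difference divided by the distance over which it falls. At first phenanthrene has penetrated very little, so the load q rises at a high rate, r0. As the diffusion layer develops, the rate tends toward k(qe − q), where qe is the equilibrium load. Approximating the handover with a relaxation time τ gives

dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)].

The familiar q = qe[1 − exp(−kt)] emerges when the transient contributes nothing. Since it can supply half the load, that shortcut may inflate each k by a different factor and invert the ratio, despite attractive fits.

Get starting values from q = qe − (qe − q0)exp(−kt), with q0 free and (0,0) excluded. Then fit the full equation by numerical integration from zero, keeping parameters positive and trying several τ values with r0 ≈ q0/τ. Check early residuals and stability, and report a range if the models cannot be distinguished.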